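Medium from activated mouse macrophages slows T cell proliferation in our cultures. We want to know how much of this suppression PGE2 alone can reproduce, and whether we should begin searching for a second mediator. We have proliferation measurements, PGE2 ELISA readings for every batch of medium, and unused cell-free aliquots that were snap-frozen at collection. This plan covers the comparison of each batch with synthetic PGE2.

The usual approach is to add synthetic PGE2 at the ELISA concentration, but that figure can be notably too high, probably because the antibody also detects other cyclooxygenase products. An excessive dose could make PGE2 look sufficient and conceal a second mediator. An indomethacin control cannot validate the reading, since the drug suppresses the related lipids too. We will therefore set doses by liquid chromatography with tandem mass spectrometry (LC-MS/MS).

1. We will add 2.5 ng of deuterated PGE2-d4 to each 1 mL aliquot before extraction to correct for losses. Medium blanks and known PGE2 spikes will be processed identically.
2. We will extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. The pooled organic layers will be dried and taken up in 100 µL methanol.
3. Extracts will run on C18 with negative-mode detection at m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Authentic standards must demonstrate separation from PGD2, which shares the first transition.
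4. Accepted peaks must have a signal-to-noise ratio of at least five and span at least seven points.
5. A concurrent standard curve will convert PGE2/PGE2-d4 area ratios to nanograms. The dose in nM will be 2.84 × nanograms ÷ original volume in mL.
6. Because agreement between the methods varies among laboratories, we will calculate the ELISA to LC-MS/MS ratio for every batch. Values near one will support the kit here, but no correction will be carried to other cells or treatments.
7. T cells will receive conditioned medium, vehicle or the matched synthetic dose, allowing for dilution in the culture. A consistent shortfall in suppression with synthetic PGE2 will justify seeking other mediators.

If we cannot obtain LC-MS/MS, we will report immunoreactive prostaglandins and titrate down from that value in threefold steps over a hundredfold range. Whether the secreted PGE2 is sufficient will then remain unresolved.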